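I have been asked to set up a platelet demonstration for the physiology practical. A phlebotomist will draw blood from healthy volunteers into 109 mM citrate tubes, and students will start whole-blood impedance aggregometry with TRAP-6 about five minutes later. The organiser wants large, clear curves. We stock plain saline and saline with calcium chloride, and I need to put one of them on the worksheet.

Citrate binds calcium, so I am tempted to put some back, but the five-minute delay decides this. Saline with 3 mM CaCl₂ helps once blood has rested for 30 minutes. At five minutes, its TRAP response is about 30% below the rested level, while plain saline already gives its full response and appears to come out ahead. I will specify equal volumes of blood and warm, calcium-free 154 mM NaCl. The evidence is limited, so I will first run split samples from several volunteers with both diluents at five and 30 minutes.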